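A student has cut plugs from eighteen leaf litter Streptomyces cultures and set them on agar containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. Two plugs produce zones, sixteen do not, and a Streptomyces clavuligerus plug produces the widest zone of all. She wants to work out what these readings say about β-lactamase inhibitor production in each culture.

The telling detail is that every blank was obtained at one low penicillin concentration. A zone forms only where enough penicillin survives the enzyme to stop growth.

As a rough model, let P be the starting concentration, k the breakdown rate constant and f the fraction of enzyme inhibited. After time t, P × exp[−k(1 − f)t] remains. If stopping growth requires more than M, a zone needs f > 1 − ln(P/M)/(kt).

Raising P therefore lowers the inhibition required. S. clavuligerus, with f near one, passes even at low P and says nothing about weaker producers. Replication leaves the threshold unchanged. This mechanism is likely rather than proven, but the procedure follows from it.

1. Inhibitor must be present, so sample soy agar cultures at days 7–8, and preferably before and after.

2. P must vary, so pour matched plates at 0, 6 and 60 µg/mL, with 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL.

3. Uninhibited enzyme must still protect the cells, so require confluent growth at 60 and no zones from sterile plugs. With a thinning lawn or another indicator, titrate to the highest dose permitting even growth.

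4. Penicillin-dependent zones at both doses imply a candidate, and zones only at 60 imply weaker or scarcer inhibitor. Zones at zero imply an antibiotic, possibly masking an inhibitor. No zones means "not detected" for that medium, age and dose range.

5. Clearing is indirect evidence, so test whether methanol extracts, which recover polar inhibitors, block nitrocefin hydrolysis by cell-free indicator extract relative to solvent alone.

6. Inhibition does not identify a compound, so seek clavulanic acid by HPLC of imidazole-derivatized aqueous extracts.

The model does not establish 60 as optimal, and experimental support is slim. A known weak producer, if available, lets her check sensitivity directly.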